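A condition with nothing added may already contain enough of a factor to produce its effect. For example, a bacterial solute binding protein normally melts at a higher temperature when given its ligand. Some preparations show no shift, probably because they arrive loaded from the host. Repeated dialysis can reveal binding. In general, a comparison needs a baseline that is really unoccupied.

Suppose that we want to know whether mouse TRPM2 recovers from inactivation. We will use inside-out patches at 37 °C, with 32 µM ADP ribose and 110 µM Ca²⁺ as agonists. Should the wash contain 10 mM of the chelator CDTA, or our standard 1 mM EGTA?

Here the possibly loaded protein is the inactivated channel, and its supplier is the wash, since EGTA leaves about 1 nM Ca²⁺. If that keeps the sites filled, we would wrongly call inactivation permanent. Unlike dialysis, further buffer changes would only renew the supply.

Choose CDTA. Human TRPM2 appears to trap Ca²⁺ in EGTA, but recovers partly at low picomolar levels. Zebrafish channels recover in EGTA, so trapping in mouse channels is a suspicion to test.

1. Prepare 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA at pH 7.1, without Mg²⁺ or ADP ribose.
2. Inactivate, wash in EGTA for two minutes as a starting guess, and probe for 1–2 s.
3. Repeat with an equally long CDTA wash on that patch.
4. Take recovery only after CDTA as support for trapping. If EGTA gives full recovery, use it thereafter.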